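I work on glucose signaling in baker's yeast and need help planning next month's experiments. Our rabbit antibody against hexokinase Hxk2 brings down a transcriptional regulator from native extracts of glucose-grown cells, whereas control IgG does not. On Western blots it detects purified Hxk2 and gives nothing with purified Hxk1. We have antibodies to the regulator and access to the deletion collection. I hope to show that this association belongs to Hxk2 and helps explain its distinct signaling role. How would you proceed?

An antibody can distinguish two proteins after denaturation yet capture both when they are folded. Your regulator could therefore be arriving on Hxk1, with nothing amiss in the IgG lane.

Take the HXK2 deletion strain from your collection and process it beside wild type, using the same medium, protein amount, antibody and washes. Blot the input, IgG and IP fractions for the regulator and each hexokinase. You will need a selective Hxk1 detection antibody and separate membranes, as their sizes are nearly identical. Hxk1 is scarce in glucose, but look for it anyway, because the pulldown can enrich it.

Should Hxk1 and the regulator both disappear from the deletion IP while remaining in the extract, you can say recovery requires Hxk2. Should both remain above IgG, your antibody cross-reacts, and either hexokinase could be a partner. Compare the inputs, because deleting HXK2 relieves repression of HXK1 and may overstate normal cross-capture. In that event, leave the assignment open until you have pulled down each tagged hexokinase separately at similar expression.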